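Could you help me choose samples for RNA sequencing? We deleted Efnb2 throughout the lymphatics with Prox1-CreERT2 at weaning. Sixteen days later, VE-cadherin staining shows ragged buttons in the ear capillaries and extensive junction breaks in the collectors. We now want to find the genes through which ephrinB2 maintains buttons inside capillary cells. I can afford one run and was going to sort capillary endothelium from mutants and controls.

First establish that ephrinB2 acts locally. Failing collectors can disturb buttons in genetically intact capillaries within a fortnight, so your gene list might reflect secondary damage.

Delete with Pdgfb-CreERT2, verify by reporter that capillaries are spared, and compare their buttons with those of tamoxifen-treated Cre-negative littermates. If the defect recurs, your Prox1 result cannot establish autonomy. In that case, use sparse deletion that leaves collectors healthy, and sequence the deleted capillary cells if their buttons still deteriorate. The indirect effect rests on juvenile ear images, so check it before spending your run.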